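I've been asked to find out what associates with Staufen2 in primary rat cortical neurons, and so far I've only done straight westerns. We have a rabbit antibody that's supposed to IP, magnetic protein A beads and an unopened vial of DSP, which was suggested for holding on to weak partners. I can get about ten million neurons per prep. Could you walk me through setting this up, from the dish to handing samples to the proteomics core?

Pilot the IP by western, with and without DSP, before committing samples to proteomics. Ask the core now about their preferred buffers.

Staufen2 sits in large RNA-protein assemblies, so the usual 0.5 to 2 mM DSP may make it insoluble. Its best dose is uncertain, so first try 0, 1, 10, 25 and 100 µM in small wells and blot supernatant and pellet under reducing conditions. Choose the highest dose that doesn't shift Staufen2 into the pellet.

1. Rinse neurons twice with warm PBS containing calcium and magnesium, since amines consume DSP.
2. Warm the vial before opening, make 25 mM DSP in dry DMSO and dilute to your chosen dose in PBS, keeping volume per cell constant. Treat for 30 minutes at room temperature.
3. Quench with 20 mM Tris, pH 7.5, for 15 minutes.
4. Lyse in 1 ml cold 50 mM Tris, 150 mM NaCl and 1% NP-40 with protease and RNase inhibitors. Omit DTT, which cleaves DSP.
5. Sonicate briefly, clear at 16,000 g for ten minutes and save 5% as input.
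6. Split between Staufen2 antibody and rabbit IgG, each 3 to 5 µg on 25 µl beads. Rotate cold for three hours.
7. Wash three times in lysis buffer, then three times without detergent, changing tubes.
8. Blot a tenth beside input and flow-through. Freeze the rest for on-bead digestion, telling the core about the DSP.

Once Staufen2 is clearly enriched, collect three or four independent preps. If recovery is poor, check the pellet and lower the DSP, or try another antibody. An RNase-treated arm without DSP or RNase inhibitor helps identify RNA-dependent partners.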